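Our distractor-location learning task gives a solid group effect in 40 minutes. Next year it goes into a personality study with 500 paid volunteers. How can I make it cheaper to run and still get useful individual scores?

I'd save money by running it online and be wary of shortening it. Location-learning scores are differences between noisy RTs, so even 40 minutes may rank people poorly.

Start with your existing data. Calculate Spearman-Brown corrected split-half reliability for the first 10, 20, 30 and 40 minutes, and take the shortest version reaching about .7. A few extreme people can inflate this, so plot the halves against each other and recheck without bivariate outliers. With 500 people you can detect an observed correlation of about .125, but a true .20 shrinks to .11 if task reliability is .4 and questionnaire reliability is .8.

Then trim dead time. Use about 500 ms between trials, 20 practice trials and brief breaks. Protect the rare-location trials, which usually limit precision. Keep the distractor-absent trials too, since people who are captured more have more to suppress, and a personality link could just reflect distractibility. Report correlations before and after adjusting for capture (rare-location minus absent RT), using separate rare-location trials for each score to avoid shared noise. Give everyone the same sequence and frequent location so that counterbalancing doesn't add differences between people.

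Pilot in jsPsych or PsychoJS with 60 to 80 people, requiring a computer, screen scaling and a colour check. Include platform fees in the costing, since group testing in a campus computer room can work out cheaper. Analyse with a trial-level mixed model to account for measurement noise.

If reliability stays poor, consider 250 people doing twice the trials only if recruitment is your main cost. Otherwise, make overall distractor cost your primary measure if it proves more reliable and suits the question, and treat learning as exploratory.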